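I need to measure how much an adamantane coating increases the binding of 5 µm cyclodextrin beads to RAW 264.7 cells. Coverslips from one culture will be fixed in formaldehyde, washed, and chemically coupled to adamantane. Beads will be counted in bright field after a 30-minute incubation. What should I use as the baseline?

Fixative autofluorescence won't matter, since the counting uses no fluorescence.

I do pause over attaching a tag to the very cells whose stickiness I'm measuring, because cells can respond to their labels. Live RAW cells fed the adamantane sugar Ac4ManNAda become activated without cyclodextrin, with more CD11b, CD86 and F-actin, probably because of the cage. An untagged baseline then mixes activation with binding.

But that requires a cell that can signal, make proteins and rebuild its skeleton. Mine will be dead before they meet adamantane, so tagged and untagged coverslips will preserve the same biological state. Soluble-tag controls for activation would have nothing to detect.

I'll use the ordinary baseline: fixed coverslips taken through a mock coupling, washed identically, with their beads per cell subtracted from the tagged value.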